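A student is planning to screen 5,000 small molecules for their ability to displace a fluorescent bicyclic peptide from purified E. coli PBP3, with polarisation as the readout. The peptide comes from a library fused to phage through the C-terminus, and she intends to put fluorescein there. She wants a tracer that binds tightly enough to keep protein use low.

**1. What should she make before screening?**

She should make both the N-terminal and the C-terminal fluorescein conjugates and titrate PBP3 against them in the same assay. The phage-fused end seems safe, yet labelling it can yield micromolar apparent binding when labelling the other end yields low nanomolar binding, a difference of some hundredfold or more. Just one peptide is known to do this, which is too few to make either end the default.

**2. What if she is tempted to abandon the peptide over a weak curve?**

She should first measure it unlabelled by surface plasmon resonance. Weak binding there justifies dropping it. Much tighter binding means that she should keep it and move or redesign the label.

**3. Why would the labelled end matter so much?**

The cause hasn't been established. The dye or linker might collide with PBP3 or distort the peptide. Alternatively, the preparation could be faulty, or the dye could stay so mobile that binding barely changes polarisation. She can choose without knowing, and should screen with whichever conjugate gives tight binding and a clear signal.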